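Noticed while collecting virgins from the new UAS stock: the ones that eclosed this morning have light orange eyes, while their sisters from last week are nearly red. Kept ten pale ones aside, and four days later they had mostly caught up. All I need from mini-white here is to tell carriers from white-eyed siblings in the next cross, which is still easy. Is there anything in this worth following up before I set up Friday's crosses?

No, this is normal. Eye pigment keeps accumulating for several days after eclosion, which is especially obvious with mini-white, and your ten pale flies have already shown that age explains the difference. Go ahead with Friday's crosses.

- The pale virgins are as good to use as their darker sisters, including the ten you set aside, provided they were kept away from males.
- Carriers in the next generation may be lighter if they go from two copies to one. If a newly eclosed fly is ever hard to call, hold it apart for a day or two and compare it with a white-eyed sibling.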